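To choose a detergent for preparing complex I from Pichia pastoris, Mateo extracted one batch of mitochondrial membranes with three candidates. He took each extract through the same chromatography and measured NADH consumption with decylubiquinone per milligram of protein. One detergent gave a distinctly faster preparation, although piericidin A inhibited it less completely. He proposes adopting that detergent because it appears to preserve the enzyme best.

Repeat the ranking with deamino-NADH before choosing a detergent. Pichia has alternative NADH dehydrogenase (NDH2) activity, which also reduces decylubiquinone but is unaffected by piericidin. The fastest preparation might simply contain the most NDH2. In Yarrowia this enzyme can remain even after nickel-affinity and size-exclusion steps, so chromatography is no guarantee. Whether Mateo's detergents change carryover is unknown, but he can test it directly, because NDH2 makes almost no use of deamino-NADH.

For each preparation, he should supply 200 µM decylubiquinone and start separate reactions with 200 µM deamino-NADH or NADH, with and without 1 µM piericidin. The slope of A340 minus A380 per minute, divided by 4.81 mM⁻¹ cm⁻¹, the path length in cm and the protein concentration in mg/mL, gives the rate in µmol/min/mg.

Uninhibitable activity confined to NADH indicates contamination. He should choose on the deamino-NADH rates and avoid normalizing any near-background value to complex I content. NADH is acceptable for later work only if both donors agree in rate and inhibitor sensitivity in every preparation.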